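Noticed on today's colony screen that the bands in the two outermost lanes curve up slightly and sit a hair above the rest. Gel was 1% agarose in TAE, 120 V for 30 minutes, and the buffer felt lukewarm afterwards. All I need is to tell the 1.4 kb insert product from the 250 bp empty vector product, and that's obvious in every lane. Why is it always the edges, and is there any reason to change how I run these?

There's no reason to change anything. This is ordinary gel "smiling", and it can't make a 1.4 kb product look like a 250 bp one.

It shows at the edges because they lose heat most easily. The current warms the whole gel, but the middle stays slightly warmer, so DNA moves faster there while the outer lanes lag and curve back towards the wells. Small differences in gel thickness and electric field beside the tray walls can add to it. Lukewarm buffer is normal after 30 minutes at 120 V in TAE.

If you ever want a straighter gel for a figure or for close sizing, these are the useful adjustments:

- Run at 80 to 90 V for about 45 minutes, which produces much less heat.
- Leave the outermost lanes free and put the ladder near the samples you want to size.
- Use fresh, cool buffer, covering the gel by only 3 to 5 mm, since extra depth draws more current.

For back-to-back screens, swap the buffer if it's still warm, as TAE heats up and becomes exhausted with repeated runs. You'd only need to investigate if it became hot or the gel softened, in which case check the buffer dilution first. Today's screen is fine, so go ahead and pick your positives.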